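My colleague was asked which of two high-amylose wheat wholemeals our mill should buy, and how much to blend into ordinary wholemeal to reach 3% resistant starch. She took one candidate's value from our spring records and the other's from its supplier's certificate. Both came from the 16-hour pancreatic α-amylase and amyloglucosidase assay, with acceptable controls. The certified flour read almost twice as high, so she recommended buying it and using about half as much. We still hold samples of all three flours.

The purchase should wait, because the inputs to her calculation may not be comparable. Neither figure comes with an α-amylase lot number, and a difference of lot can by itself produce a twofold gap in wheat wholemeal. Acceptable controls do not exclude this, as kit controls and purified starch scarcely respond. We do not yet know which candidate is higher.

Assay both candidates and the base flour together with one recorded lot. Use identical milling, at least three independent grain samples each and a dry-weight basis, and include normal and high-amylose reference wholemeals. Then repeat with a second lot. This matters because each flour can shift by its own factor, so even a directly measured advantage may shrink.

For each lot, estimate the required fraction of candidate flour as (3 − B)/(H − B), where H and B are the candidate and base percentages. Cost both options, and assay the proposed blend with both lots. Call one flour cheaper to use only if both lots agree. Otherwise give purchasing both costings, since neither lot is known to be the accurate one.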